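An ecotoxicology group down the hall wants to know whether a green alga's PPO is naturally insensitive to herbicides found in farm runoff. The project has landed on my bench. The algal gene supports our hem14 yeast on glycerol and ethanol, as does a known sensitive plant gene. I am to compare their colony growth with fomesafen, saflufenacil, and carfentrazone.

Most people would first add a few micromolar of everything to ordinary medium. But even my sensitive reference might survive that, because yeast can demand hundreds of times an enzyme's IC50. I'll calibrate that reference at pH 3 and 6, halving and doubling from 500 µM saflufenacil, which favors pH 3, and 100 µM carfentrazone, which favors pH 6. Those guesses come from just one plant enzyme. The algal construct's growth counts only where the reference nearly stops and both grow untreated. Fomesafen may offer no such condition, leaving me to assay the enzyme.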